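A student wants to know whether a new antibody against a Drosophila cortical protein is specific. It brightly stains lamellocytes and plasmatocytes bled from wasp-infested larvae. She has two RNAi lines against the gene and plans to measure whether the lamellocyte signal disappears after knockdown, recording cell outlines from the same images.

These lamellocytes arise in roughly two days, so protein left over from before knockdown could make a specific antibody look nonspecific.

**1. Which driver should she choose?**

She should use Tep4-Gal4. Best known from prohemocytes, it also drives expression in lamellocytes, more strongly than the late-starting atilla-Gal4. Its head start should allow more protein to decay, although that benefit has not been tested separately.

**2. What would support specificity?**

She should cross the driver to both lines and to luciferase RNAi, infest the offspring, and stain their hemocytes in parallel. Both targeting lines should remove most lamellocyte signal while nearby plasmatocytes stay bright and Atilla staining holds steady. Persistent signal is inconclusive, because knockdown efficiency for this target is unknown.

**3. How can she tell that her outline measurements would detect a defect?**

She should include frl, Rac2 or Cdc42 RNAi and look for star-shaped lamellocytes with reduced circularity, calculated as 4π × area / perimeter². WAVE or Arp2/3 RNAi would mislead her, since lamellocytes keep their shape without them.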